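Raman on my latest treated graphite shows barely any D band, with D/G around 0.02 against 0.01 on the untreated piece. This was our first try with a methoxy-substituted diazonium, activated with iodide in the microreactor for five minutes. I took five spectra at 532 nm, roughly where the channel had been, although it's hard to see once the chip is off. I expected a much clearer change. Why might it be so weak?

My best bet is that very little grafted. Methoxy donates electrons and makes the diazonium harder to reduce, so five minutes with a mild reductant like iodide may not be enough. Rule out a sampling miss first, though, because you can do that on the existing piece.

Run a Raman line scan across the full width where the channel could have been, with steps well below the channel width. Keep the power around 1 mW or less, since heating can remove grafted groups. The pattern should point to one of three causes:

1. A faint but consistent band across the channel suggests slow activation. Try 30 minutes at around 5 mM diazonium, or switch to roughly equimolar ascorbic acid, mixing only at the chip.

2. A strong, narrow stripe means your five spots missed it. Laminar streams mix only by diffusion, so grafting can be confined to where they meet. Lower the flow or add a mixer just upstream, and scratch alignment marks before removing the chip. Either change can also thin the film, probably because iodine builds up and traps the aryl radicals, so compare thickness by AFM at equal run time before slowing further.

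3. No contrast anywhere could also mean degraded salt or poor delivery. Make the solution just before use, keep it cold and dark, and check for trapped bubbles. A drop added to alkaline 2-naphthol should immediately give an orange-red dye if diazonium remains.

For the next attempt, put drops of freshly mixed reagents on freshly cleaved graphite for 5 and 30 minutes, alongside 4-nitrobenzenediazonium or a salt that has worked for you. If only the control grafts, the methoxy salt or its activation is the problem. If the methoxy salt grafts in five minutes, look at the reactor. Should chemical activation stay weak, electrografting is the dependable fallback.

Bear in mind that step edges alone can shift D/G from 0.01 to 0.02. The D band also reports bonds to the graphite rather than film thickness, so use an AFM scratch test to see whether a sparsely anchored film is present.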